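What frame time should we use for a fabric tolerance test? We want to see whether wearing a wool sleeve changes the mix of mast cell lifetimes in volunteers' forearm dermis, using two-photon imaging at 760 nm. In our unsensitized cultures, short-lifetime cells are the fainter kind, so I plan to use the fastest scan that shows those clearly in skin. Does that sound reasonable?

That would undercount long-lifetime cells. Living dermis flips the ranking you saw in culture, making short-lifetime cells roughly 2.5 to 2.7 times brighter. Take pilot images of both kinds at equal depth, looking for faint cells between collagen bundles. Keep power constant and safe, then multiply the pilot time by the photons you need divided by the photons the long-lifetime cells gave. Expect nearly triple your planned time, and set the threshold for those cells too. Check with a longer scan and lower threshold, because a rising long-lifetime fraction means you were missing some.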